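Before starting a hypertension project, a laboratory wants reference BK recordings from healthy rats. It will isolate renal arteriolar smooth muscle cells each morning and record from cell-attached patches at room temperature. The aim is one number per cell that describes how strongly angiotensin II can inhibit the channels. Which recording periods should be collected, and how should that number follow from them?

Begin with what a patch reports. If it contains N channels, each open for a fraction Po of the time, the average number open is NPo. Fractional inhibition is the share of this activity lost between a reference period and a treatment period, so everything depends on the reference.

Resting activity, R, is the obvious choice. But in these cells angiotensin II alone leaves activity near R, and 1 − R/R is zero. The likely explanation is that resting channels have few openings to lose, while the hormone's calcium signal pushes them toward opening.

Now let ionomycin hold calcium high. Activity climbs to a plateau, P, of roughly 10R. Angiotensin II leaves measured calcium unchanged in this state, yet drives activity down to a value, A, of about a tenth of P. The lost activity is P − A, which gives:

Inhibition = (P − A)/P = 1 − A/P, or about 0.9.

The denominator must be P. Dividing by R would mix the ionophore's stimulation with the hormone's inhibition.

The protocol follows from these terms.

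1. Bathe the cells in physiological saline with 1.8 mM calcium, and hold a pipette containing about 145 mM KCl at 0 mV.
2. Record R.
3. Add 1 µM ionomycin and record P.
4. Add 100 nM angiotensin II without removing ionomycin, record A, and calculate 1 − A/P.
5. Because A is always measured later than P, give other cells vehicle at the same stage and compare the groups to separate inhibition from fading.

Both P and A are measured above the hormone's own calcium peak, so their ratio does not establish what happens at physiological calcium. Enter the values in the reference set as inhibition at high calcium.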